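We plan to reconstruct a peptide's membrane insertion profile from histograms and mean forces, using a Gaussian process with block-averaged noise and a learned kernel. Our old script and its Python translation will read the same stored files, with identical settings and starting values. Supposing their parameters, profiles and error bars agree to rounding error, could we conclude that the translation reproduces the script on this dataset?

Most people would ask whether the simulations have converged, but both programs read the same files, so sampling cannot separate them.

A subtler concern is that you hold one uncertain quantity still while fitting others, which then inherit its error. With noise held at sampling variances, kernel mismatch can push the length scale down and roughen the profile. That may well happen here. To mislead you, however, it needs a conclusion that depends on the profile being physically right. Yours depends only on two programs doing the same calculation, and a faithful translation must reproduce any distortion too.

So yes, you could conclude that. Run the comparison as planned, keeping the block-averaged noise in both programs. Compare the learned parameters, then the profiles and error bars on the same grid, and report that the translation reproduces the original for these inputs.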